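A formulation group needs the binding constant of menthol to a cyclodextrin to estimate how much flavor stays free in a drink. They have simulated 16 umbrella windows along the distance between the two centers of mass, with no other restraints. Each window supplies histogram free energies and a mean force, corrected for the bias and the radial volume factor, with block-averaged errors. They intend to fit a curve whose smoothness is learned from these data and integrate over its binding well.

Fit a Gaussian process in which two noise variances, one for histogram values and one for forces, are inferred alongside the kernel. The reason follows from how the observations arise.

A histogram value equals F(r) plus a window offset plus a residual. A force, expressed as a slope, equals F′(r) plus a residual. Each residual combines sampling error with whatever the smooth model misses. If these are roughly independent,

σ² ≈ sampling variance + mismatch variance.

Blocking measures only the first term. Fixing σ² there forces F to absorb the second, which can collapse its length scale and deform the well. Binding depends exponentially on well depth.

Therefore, differentiate k = w² exp[−(r−r′)²/(2ℓ²)] to obtain the joint value and slope covariance K, and write

C = K + blockdiag(σf²I, σd²I),

with both variances unknown and tiny jitter added. Let H assign histogram values to windows, with zeros for slopes. Integrating out the offsets under flat priors gives

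P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹.

For data y, predicting observation i from the others leaves residual (Py)ᵢ/Pᵢᵢ with variance 1/Pᵢᵢ. Summing Gaussian log densities yields, up to a constant,

½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].

Add log priors, taking broad normals on the logarithms of ℓ, w, σf and σd that admit noise far above the block errors. Run four dispersed No-U-Turn chains with 500 warmup steps and 1,000 draws, requiring R̂ below 1.01 and effective sample sizes above 200.

For each draw, sample a conditional profile, so that both curve and parameter uncertainty carry forward. Zero it on the unbound plateau and integrate Kₐ = C°∫4πr² exp[−F(r)/RT]dr over the well, with C° = 0.602 nm⁻³. Report the median and interval.

This noise model has had little testing, and intervals may remain too narrow. Check for multiple modes or ℓ far below the window spacing, confirm that less data widens the interval, and compare well-sampled regions with weighted histogram analysis.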